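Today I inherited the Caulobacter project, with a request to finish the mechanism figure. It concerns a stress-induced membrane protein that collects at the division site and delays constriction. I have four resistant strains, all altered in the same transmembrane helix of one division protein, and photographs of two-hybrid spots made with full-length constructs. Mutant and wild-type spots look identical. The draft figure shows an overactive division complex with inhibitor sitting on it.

What tells me that the inhibitor is sitting there? I have only those spots, and full-length proteins overproduced in E. coli can keep their colour after recruitment has failed in the native cell. I don't know how often that happens, but four changes in one helix make me think of a contact surface.

So microscopy comes first. I need each allele at the native locus, fluorescent inhibitor, and FtsZ in another colour. I'll count the share of rings carrying inhibitor and run a blot, so that I don't mistake a degraded fusion for a displaced one.

Then I need a better binding probe. I'll trim the inhibitor to a stable piece that still finds midcell, without requiring it to delay constriction. If I get one, I'll spot it against all five targets beside the full-length version, then check differences by co-immunoprecipitation in Caulobacter.

Activating mutations can confer resistance, so I'll also measure lengths without inhibitor. Short cells or persistent recruitment would keep the draft model alive. With empty rings, weaker fragment binding and ordinary lengths, I'll redraw it as failed recruitment.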